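A reagent does not confine itself to the purpose for which it was added, and its other reactions can populate a sample with new compounds. Aryl azides, used to click dyes onto alkynes, are commonly thought idle until copper and an alkyne arrive. Yet a millimolar azidocoumarin can bond to a highly reactive cysteine on its own, so a supposed dye-only control ends up containing modified protein. All it takes is enough reagent and a vulnerable group that nobody considered.

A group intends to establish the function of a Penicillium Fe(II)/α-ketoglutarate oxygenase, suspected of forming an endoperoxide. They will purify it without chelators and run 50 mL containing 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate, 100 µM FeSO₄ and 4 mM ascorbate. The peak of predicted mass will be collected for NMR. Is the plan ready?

Both ingredients of a side reaction are present. About nine tenths of the added iron, or more, has no active site to occupy, and like the azide it is presumed idle. The vulnerable group is the product's own O–O bond. Supplemented assays can deliver a rearranged isomer, probably because free Fe(II), maintained by ascorbate, cleaves that bond. An azide adduct betrays itself by its weight, but this isomer would pass the mass check, and the group could report an accurate structure for the wrong compound.

The plan needs changing before scale-up. The starting reaction should omit FeSO₄ and draw on the iron that the protein retains. Because the evidence rests on a single enzyme, run a small 100 µM reaction alongside, both for 2.5 hours at 30 °C, and quench without acid. If iron swaps one peak for another of identical mass, make the NMR sample without it. If the products are the same, the original recipe can proceed.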